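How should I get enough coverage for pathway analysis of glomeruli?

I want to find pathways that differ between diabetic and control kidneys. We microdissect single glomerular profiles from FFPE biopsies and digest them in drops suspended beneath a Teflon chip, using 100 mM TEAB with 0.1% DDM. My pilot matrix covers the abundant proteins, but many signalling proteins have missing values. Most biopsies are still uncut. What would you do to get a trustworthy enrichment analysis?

Revisit the droplet recipe before cutting the rest, because enrichment cannot recover proteins you never measured. With drops suspended from Teflon, expect coverage to be best at zero DDM and to shrink as the dose rises. The surface probably binds so little that the detergent has little to rescue. Try 13 µL of 25 mM TEAB alone. Merely reducing DDM to 0.02% may slightly favour membrane and extracellular proteins, but still tends to lower the total.

Labs disagree on this and kidney may behave differently, so compare zero, 0.02% and 0.1% in that buffer on at least five matched glomeruli each. Search each set on its own, so that matching between runs cannot hide differences. Include blanks, and examine protein counts, CVs, missed cleavages and the matrix proteins you care about.

Then prepare the whole cohort one way, keeping the old pilot separate. Filter for consistently quantified proteins, treat the patient as the replicate, and test enrichment against those quantified proteins as the background, with false discovery rate correction.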